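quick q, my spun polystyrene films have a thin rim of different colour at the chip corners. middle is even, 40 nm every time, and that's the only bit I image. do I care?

No, that's normal. Solution piles up at the edges and dries differently at the corners of a square chip, and the change in thickness shifts the interference colour. An even, repeatable 40 nm in the middle means your spinning is fine.

Keep imaging a millimetre or two inside the rim, and use the corners for your tweezers. It would only matter if you needed flat contact with a mask or stamp, or measured across the whole chip. In that case, wipe it off with a swab barely damp with toluene.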